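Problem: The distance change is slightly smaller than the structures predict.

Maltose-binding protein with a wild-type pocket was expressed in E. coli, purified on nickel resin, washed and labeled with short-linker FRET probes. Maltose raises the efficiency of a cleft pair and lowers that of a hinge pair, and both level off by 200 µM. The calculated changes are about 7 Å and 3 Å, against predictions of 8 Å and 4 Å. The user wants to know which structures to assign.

The usual approach assigns the open structure to washed protein, and its flaw is that it assumes an empty pocket. That assumption can fail for protein from mammalian cells, which may stay closed through purification, apparently around a host ligand. The sign is a closed reading that maltose cannot move, and the remedy is W340A with 10 mM maltose.

Here, both pairs switch saturably, in opposite directions, by nearly the expected amounts. The protein was therefore open to begin with, and no mutation is needed. Proceed normally:

1. Assign buffer to the open structure and the plateau to the closed one. With a Kd near 2 µM, 200 µM maltose gives 99% occupancy.
2. Correct donor quenching using a construct without the acceptor site.
3. Allow for distance heterogeneity, which modestly compresses apparent changes. Average E = 1/[1 + (r/R₀)⁶] over a Gaussian with a full width at half maximum of 8 Å, and solve for the mean. That width is assumed, so also try 6–9 Å.

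Residual differences of a couple of ångströms are ordinary.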